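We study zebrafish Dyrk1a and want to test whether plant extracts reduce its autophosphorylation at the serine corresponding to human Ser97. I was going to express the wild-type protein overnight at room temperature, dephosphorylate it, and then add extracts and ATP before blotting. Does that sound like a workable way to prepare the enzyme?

Test a little stripped protein with ATP first, and proceed if the signal readily returns. It may not, because mammalian DYRK1A modifies this serine only while folding. In that case, replace the tyrosine matching Tyr319 with glutamate or aspartate and express in E. coli near 6 °C. Cold delays the reaction, and the mutation imitates its apparent prerequisite, so expect cold alone to fail. Keep the Tyr321 counterpart intact to avoid aggregation. This approach is unproven for the fish protein, so compare temperatures and both substitutions, keeping a soluble variant that responds to ATP.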